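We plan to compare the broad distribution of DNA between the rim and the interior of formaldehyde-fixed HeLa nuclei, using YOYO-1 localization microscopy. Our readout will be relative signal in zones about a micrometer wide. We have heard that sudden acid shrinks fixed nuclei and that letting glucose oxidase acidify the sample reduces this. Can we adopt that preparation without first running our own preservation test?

**Source of the data.** Localization maps are assembled from individual dye flashes, which appear here under acidic conditions. The map therefore records the nucleus as it is after acidification. Direct transfer to water at pH 3.6 removes about 40% of nuclear volume within ten minutes, shortening distances and inflating densities despite fixation.

**Basis for adoption.** We can use the slow preparation without a preliminary test. It is established to distort formaldehyde-fixed HeLa nuclei much less near pH 3.7 at confocal resolution, which covers our cells, fixative and zone width.

**Procedure.**

1. Fixed cells will be permeabilized, treated with RNase, stained for 45–60 minutes in 12 nM YOYO-1 and washed.
2. Each coverslip will be sealed in PBS freshly supplemented with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Leftover buffer will be discarded, since it has already turned acidic and would distort the nuclei. Pyranose oxidase will not be substituted, as it gives neither acidification nor flashes.
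3. Samples will rest for three to five hours. We will monitor a parallel preparation, expecting a pH below 4 at about three hours and near 3.7 by five.
4. Recording will begin when isolated flashes appear under 1–2 kW/cm² near 490 nm, usually at about a fifth of the starting fluorescence.
5. For each nucleus, we will divide localizations per unit area in the rim by those in the interior.

**Interpretation.** We expect denser localizations than direct acid would provide, although oxygen removal could account for that advantage. Distortion below confocal resolution and shrinkage on first contact with the buffer remain possible, so our claims will concern broad relative patterns and will exclude absolute dimensions. On that basis, we will use the slow preparation from the first experimental coverslip.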